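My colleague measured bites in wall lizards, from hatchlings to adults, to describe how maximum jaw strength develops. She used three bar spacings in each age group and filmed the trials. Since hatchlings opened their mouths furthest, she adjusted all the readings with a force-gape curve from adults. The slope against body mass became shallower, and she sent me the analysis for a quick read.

Reporting that slope could overstate hatchling strength and move the exponent away from the truth. Hatchlings may peak at wider gapes than adults, leaving little shortfall to correct. She should fit an anatomical force-angle model to each size class, estimate its optimum, and regress those optima on mass before pooling anything. Each geometrically standardised force should then be divided by the fraction of peak given by its own class's curve, and the slope refitted. The evidence for moving optima comes from a single ant species, so her lizards must settle whether theirs move, and which way.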